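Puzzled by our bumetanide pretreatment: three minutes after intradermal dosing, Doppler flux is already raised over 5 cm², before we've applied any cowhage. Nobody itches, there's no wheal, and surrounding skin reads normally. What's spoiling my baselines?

Most likely it's the injection itself, perhaps with bumetanide adding to it. Needle entry and skin distension provoke a small axon reflex flare, often without itch or a wheal, and 100 µL of saline alone gives roughly 3 cm². Your 5 cm² is a radius of only about 13 mm, and at three minutes that response would still be near its peak.

The related drug furosemide can roughly double the saline flare at 1 mg, though its effects vary between labs and may not carry over to bumetanide, so check in your own setup. Bumetanide could be weakly activating nociceptors, or dilating vessels directly by inhibiting smooth muscle NKCC1. The other candidate is the vehicle, since alkaline pH, DMSO, ethanol or the benzyl alcohol in some injectable formulations can irritate.

To separate these, compare needle alone, saline, matched vehicle and bumetanide, ideally at two doses, in a few volunteers, using equal volumes at sites at least 5 cm apart. Scan beforehand, at three minutes and then every five minutes for 40 minutes.

If saline looks like bumetanide and both fade, simply wait longer, usually 20 to 30 minutes, and inject 20 to 50 µL slowly through a 30G needle. If vehicle exceeds saline, reduce the solvent or correct the pH and tonicity. If only bumetanide stays high, try a lower concentration, or measure the cowhage response against a fresh baseline. Either way, run drug and vehicle each with and without cowhage, so the drug's own flare isn't mistaken for sensitisation. Report absolute flux changes, since percentages from a raised baseline can mimic inhibition.

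Cowhage usually produces little flare, so even modest residual hyperaemia can hide it. I'd keep itch ratings as the main outcome.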